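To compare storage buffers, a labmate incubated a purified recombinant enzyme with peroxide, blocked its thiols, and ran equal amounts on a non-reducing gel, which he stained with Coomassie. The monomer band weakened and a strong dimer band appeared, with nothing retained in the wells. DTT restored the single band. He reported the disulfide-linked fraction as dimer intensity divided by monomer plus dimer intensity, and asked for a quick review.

His calculation is appropriate. A fading monomer can mislead on an immunoblot, where oxidation may prevent antibody recognition and leave protein undetected at its original size. Resolving that requires reduction after separation. Here the protein was detected with Coomassie, which needs no epitope and stains oxidized monomer too, so a second dimension is unnecessary. He should subtract background, confirm that both bands are within the stain's linear range, and keep his ratio. It estimates the fraction of enzyme mass in dimers, and reversal by DTT supports a disulfide linkage.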